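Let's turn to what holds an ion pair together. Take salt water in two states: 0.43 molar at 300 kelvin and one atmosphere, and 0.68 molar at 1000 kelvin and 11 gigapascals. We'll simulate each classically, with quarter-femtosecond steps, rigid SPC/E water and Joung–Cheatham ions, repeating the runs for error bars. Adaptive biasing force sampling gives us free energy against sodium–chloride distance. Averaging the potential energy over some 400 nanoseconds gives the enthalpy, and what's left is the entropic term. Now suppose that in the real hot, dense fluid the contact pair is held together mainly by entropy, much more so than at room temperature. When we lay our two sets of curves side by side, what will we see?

We might wonder whether freezing water's stretches and bends distorts the comparison. But our curves measure changes as the ions approach, so vibrations count only insofar as they differ between paired and separated ions. These stiff modes are only modestly excited even at 1000 kelvin, and their contributions largely cancel. The entropy of pairing comes mainly from freeing water molecules to move and reorient, which rigid molecules can do. So we should see a contact minimum in both free energy curves, with the entropic term, −TΔS, dipping much further at contact in the hot, dense fluid and supplying most of the binding there.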